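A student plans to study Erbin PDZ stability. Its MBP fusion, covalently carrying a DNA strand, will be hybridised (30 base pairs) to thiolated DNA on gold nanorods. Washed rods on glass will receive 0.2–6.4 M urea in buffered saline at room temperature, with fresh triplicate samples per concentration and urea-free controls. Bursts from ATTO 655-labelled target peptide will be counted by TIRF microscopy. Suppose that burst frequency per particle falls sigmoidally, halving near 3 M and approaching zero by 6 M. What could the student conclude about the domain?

Let's first ask whether the tether could fail before the protein does. A typical 30-base-pair duplex in saline melts at roughly 65–75 °C, and urea lowers that by about 2–2.5 °C per molar. We lose about 7 °C at 3 M and 15 °C at 6.4 M, leaving us at least 25 °C above room temperature. The covalent and gold–thiol links also tolerate urea, so protein release is an unlikely explanation.

Could we simply be counting binding less efficiently? Viscosity rises only about 15% at 3 M and 40% at 6 M, far too little to abolish bursts. Urea can also weaken peptide binding to a folded domain, but at low occupancy faster dissociation mainly shortens bursts. It would have to push most below the detection limit to mimic this curve, which we can check from durations in the same recordings.

We can reasonably conclude that the domain loses its binding-competent structure with an apparent midpoint near 3 M urea, consistent with cooperative unfolding. That value describes the tethered MBP fusion under these conditions. Before converting it into a folding free energy, we would want to see bursts recover after washing out the urea.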